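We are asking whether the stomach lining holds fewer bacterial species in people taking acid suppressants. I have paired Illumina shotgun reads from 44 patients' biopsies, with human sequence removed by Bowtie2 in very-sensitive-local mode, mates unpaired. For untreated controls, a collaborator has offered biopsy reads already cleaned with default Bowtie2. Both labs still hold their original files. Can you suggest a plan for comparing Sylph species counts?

Biopsy metagenomes begin as mostly human DNA with a little bacterial DNA mixed in. An aligner decides which reads to discard, and Sylph detects species from the remainder, sometimes on very few reads. Each count therefore depends on the filter. Yours accepts short local matches and can leave only about a third as many species as your collaborator's, which could pass for a drug effect. That estimate comes from nasal material and may not hold in the stomach.

Reprocess both groups from the originals against T2T-CHM13, once with default end-to-end alignment and once with your settings, retaining only intact pairs. Profile everything the same way. For each biopsy, divide the sensitive count by the default count and subtract from one to get the fraction lost. Do this even if overall composition looks unchanged, as losing rare species hardly shifts it.

Now compare treated patients with controls within each version and report both results. Stringency may remove real bacteria or false calls, so describe any difference seen under only one setting as dependent on the filter.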